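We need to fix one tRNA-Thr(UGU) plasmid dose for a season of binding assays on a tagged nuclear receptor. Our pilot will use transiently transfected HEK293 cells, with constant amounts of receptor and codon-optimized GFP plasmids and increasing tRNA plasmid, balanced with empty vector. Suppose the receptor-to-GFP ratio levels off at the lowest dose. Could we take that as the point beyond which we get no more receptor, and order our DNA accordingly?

Hold the order until you have plotted the receptor without dividing by GFP. Codon-optimized GFP climbs with the dose of tRNA-Thr(UGU) in transiently transfected HEK293 cells, despite carrying very few of the ACA codons that this tRNA matches. A level ratio would only say that the two proteins were changing in proportion. Receptor output could still be growing across your apparent plateau, and you would settle on too little tRNA.

For every lane, divide the receptor signal by total protein or by a stable endogenous protein. Divide that result by the corresponding value from cells given empty vector in place of all the tRNA plasmid. Repeat the calculation for GFP, and draw it as a second dose-response curve.

A loading reference will not compensate for one well taking up more DNA than another, so build each point from the average of independent transfections. Then see where the receptor's own curve stops improving, choose your dose from it, and size the order to match.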